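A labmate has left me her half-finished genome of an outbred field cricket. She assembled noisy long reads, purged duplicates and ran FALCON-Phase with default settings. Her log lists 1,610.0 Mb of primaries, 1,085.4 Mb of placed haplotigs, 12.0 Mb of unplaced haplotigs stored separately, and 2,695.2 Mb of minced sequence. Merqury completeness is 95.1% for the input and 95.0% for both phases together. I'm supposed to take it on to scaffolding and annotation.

Is there any reason to redo her phasing before I build on it? FALCON-Phase can cause trouble when haplotigs end in sequence that their primaries lack. Those ends fail to align, and keeping only the aligned spans throws them away. The signs would be a minced total well short of the input and a drop in read k-mer completeness. In that case I would change placement to retain full haplotig lengths.

Her log answers the question. Primaries plus placed haplotigs come to 2,695.4 Mb, and mincing kept 2,695.2 Mb. The difference is only 0.2 Mb, with the unplaced haplotigs accounted for separately. The nearly unchanged completeness agrees. This version, on this cricket, has kept essentially everything, so editing and rerunning would gain me almost nothing.

I'll accept the default run and scaffold the pseudohaplotypes with the Hi-C reads. After the routine check of duplicated k-mers and BUSCO genes in each phase, I'll start annotation. I'll also save the unzip-style output for anyone who later wants to compare the haplotypes.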